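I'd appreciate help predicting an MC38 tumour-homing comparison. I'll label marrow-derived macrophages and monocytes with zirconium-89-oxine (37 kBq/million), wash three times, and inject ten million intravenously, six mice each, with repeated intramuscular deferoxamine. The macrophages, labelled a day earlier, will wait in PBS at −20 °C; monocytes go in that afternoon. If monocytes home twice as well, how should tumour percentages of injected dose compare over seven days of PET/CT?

You should not expect a meaningful twofold difference. Monocytes will probably exceed the macrophage signal by more than that, because the macrophages will be almost entirely dead when injected.

Overnight at −20 °C in PBS, without cryoprotectant, ice and concentrated salts will rupture their membranes. Washing beforehand cannot remove label released on thawing. Labelled corpses and debris will lodge briefly in the lungs and collect in liver and spleen, while deferoxamine will send much of the accessible free zirconium into urine. It limits bone uptake but cannot restore homing.

Macrophage-group tumours should therefore show a low, fairly flat signal from blood pool and passive leakage of labelled material. Live monocytes should accumulate over roughly one to three days, with signal persisting afterwards. The ratio will depend on that passive background and won't measure relative homing.

Keep the macrophages in culture, then harvest and label both populations on the injection day. Check viability and cell-associated activity immediately before dosing, and don't inject the frozen preparation.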